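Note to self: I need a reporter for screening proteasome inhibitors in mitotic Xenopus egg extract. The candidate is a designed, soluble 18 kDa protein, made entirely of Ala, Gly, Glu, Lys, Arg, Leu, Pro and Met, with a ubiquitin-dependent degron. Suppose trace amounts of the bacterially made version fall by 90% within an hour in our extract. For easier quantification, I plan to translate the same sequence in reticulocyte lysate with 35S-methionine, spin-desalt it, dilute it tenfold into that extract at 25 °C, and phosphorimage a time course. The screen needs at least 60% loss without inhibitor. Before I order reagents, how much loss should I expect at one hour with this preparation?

The bacterial protein tells us that this extract can recognise the degron and destroy the reporter quickly. A 90% fall in an hour corresponds to a half-life of about eighteen minutes, assuming simple exponential decay. Your threshold requires about forty-five minutes, so degradation could run two and a half times slower and still pass. The straightforward forecast is that the labelled version behaves much the same.

If it instead sat there unchanged, I would first suspect that the lysate had made a chemically different molecule. However, this sequence has no serine, threonine or tyrosine for ordinary phosphorylation, no cysteine for disulfides, and no asparagine for glycosylation. The main remaining possibility is acetylation of the amino terminus, which is common in reticulocyte lysate and uncommon in bacteria. That could matter if recognition required a free amino terminus, but nothing you describe says so, and lysines should remain available for ubiquitin attachment.

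Next, consider what comes along with the protein. Hemin can inhibit proteasomal degradation, but desalting and tenfold dilution should reduce its effect considerably. The extract stays at about nine tenths strength, and translation usually yields too little reporter to saturate it. Desalting also removes most free labelled methionine, so continued synthesis should not appreciably refill the band.

Could the measurement hide real loss? Globin runs near 16 kDa and may distort an 18 kDa band, but it is essentially unlabelled in nuclease-treated lysate, and modest loading should keep the band measurable. Released radioactive methionine runs away from the reporter, so it will not count as surviving protein.

I would expect roughly 80 to 90% loss at one hour, and I would order the reagents. In the first time course, include a parallel reaction with a known proteasome inhibitor to confirm that the disappearance is the kind your screen needs. The exact percentage is an estimate, but I am fairly confident that you will clear 60%, because none of the likely differences should consume that much margin.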